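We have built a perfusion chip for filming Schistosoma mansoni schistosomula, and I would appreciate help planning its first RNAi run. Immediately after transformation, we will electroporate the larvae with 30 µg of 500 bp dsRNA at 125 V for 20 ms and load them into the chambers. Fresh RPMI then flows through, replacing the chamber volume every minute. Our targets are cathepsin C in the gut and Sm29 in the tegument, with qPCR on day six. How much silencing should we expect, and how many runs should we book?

The usual approach is to borrow an effect size from an electroporation protocol, assuming that the pulse loads the worms. However, protocols that empty the cuvette into the well also provide days of soaking, which does most of the work, probably through ingestion. Your pump removes that supply within minutes. Expect just 0–15% knockdown in the gut and around 50% in the tegument, compared with over 75% for both from soaking alone.

1. Drop the pulse and hold about 400 larvae in 1 ml with 30 µg/ml dsRNA for six days, then load them for filming. If you must film throughout, maintain that concentration in the perfusate and verify that it works. Extra dsRNA is unlikely to help and can be toxic, so never exceed 90 µg/ml.

2. Replace RPMI, in which most larvae may die within a week, with Basch Medium 169 plus 5% serum.

3. Pilot each gene against irrelevant dsRNA. For future targets outside the gut and tegument, anticipate only 40–75%.

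4. If you want to retain electroporation, compare a soak, a pulse followed by a soak, a pulse followed by flushing, and a pulse before dsRNA is added. Give each its own control. The flushed arm shows the pulse's contribution.

5. Convert the pilot's fractional knockdown k into cycles with d = −log2(1 − k). Book about 8(s/d)² + 2 independent batches, where s is the standard deviation of paired ΔCt differences, for 80% power at two-sided 5% significance. With s = 0.5, that means three or four at 75% knockdown, but nearly forty at 15%.

6. Put qPCR primers outside the dsRNA region, since leftover template can hide silencing. Measure untargeted transcripts and protein activity or abundance too, because silenced larvae may look normal on film.

These expectations rest on limited work from one laboratory, and results elsewhere are mixed, so let your pilot decide. Retest delivery for siRNA, older worms or different pulses.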